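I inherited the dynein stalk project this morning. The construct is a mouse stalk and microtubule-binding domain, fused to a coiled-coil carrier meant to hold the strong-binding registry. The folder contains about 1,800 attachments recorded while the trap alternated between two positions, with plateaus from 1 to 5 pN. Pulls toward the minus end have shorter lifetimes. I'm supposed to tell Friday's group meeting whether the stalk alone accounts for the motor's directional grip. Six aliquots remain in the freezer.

What do these lifetimes actually tell me? Every one was measured after a sudden yank, perhaps thousands of times faster than a slow pull. To credit the stalk, I have to assume that the yank leaves no trace. Yet jumps can raise forward release rates enough to create an asymmetry that slow ramps don't show. I could trim the shortest events, but the survivors were yanked too. I need ramp data from these aliquots before anything else.

I'll park the trap at 0.06 pN/nm and run the stage back and forth along the microtubule at 90 nm/s, nominally 5.4 pN/s. If binding is weak, I'll use 0.025 pN/nm and 225 nm/s. An event counts only if it starts unloaded, so anything that reattaches while the bead is returning goes out.

The tether will absorb some of the motion, so I'll measure r(F) from slopes over the 200 ms before each break. For each direction, I'll estimate the rupture-force density p(F) and the fraction surviving S(F), then calculate k(F) = r(F)p(F)/S(F). I'll resample events for error bands and run a Kolmogorov–Smirnov test on forward versus backward forces.

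Friday's key figure will have two panels, one per direction, each showing ramp and jump rates together. If they match, the old data stand. If they separate, I'll say the asymmetry depends on protocol and try longer rise times. I shouldn't declare the spike guilty, since that explanation is unproven and rests on one fragment.

A symmetric result needs a positive control, so I'll also run the whole motor domain without nucleotide, expecting larger backward rupture forces. I'll check my low-force rates against unloaded fluorescence lifetimes, allowing for faster release from the trap's vertical pull.

I also can't assume the fusion holds its intended registry. I'll cross-link its helices and compare it with a similarly cross-linked motor domain before letting it stand for the motor.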